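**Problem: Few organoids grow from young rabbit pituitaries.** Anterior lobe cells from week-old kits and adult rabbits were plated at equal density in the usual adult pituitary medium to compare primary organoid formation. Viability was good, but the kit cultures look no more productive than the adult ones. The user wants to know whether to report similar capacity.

A medium rich enough to suit adult pituitary can inhibit neonatal cells, flattening a real age difference. Before reporting similarity, divide fresh suspensions from both ages between the full recipe and its supplemented base with only RSPO1, EGF, SB202190 and cholera toxin added. Judge the age effect mainly in this reduced medium if kit yield climbs and adult yield stays steady. The recipe comes from limited mouse work, so that check is essential in rabbits. If it fails, omit factors individually and retest the required ones together at both ages.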